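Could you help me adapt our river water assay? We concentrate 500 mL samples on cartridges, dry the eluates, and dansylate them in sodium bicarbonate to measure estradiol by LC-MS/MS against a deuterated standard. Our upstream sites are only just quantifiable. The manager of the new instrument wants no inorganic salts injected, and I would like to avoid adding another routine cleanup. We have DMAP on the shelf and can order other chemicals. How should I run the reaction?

Your peaks arise when base helps estradiol's phenol react with dansyl chloride, so any estradiol left unreacted contributes nothing to them. With DMAP, expect roughly a third less product than with buffer, and a loss of over half if you move to pyridine-3-sulfonyl chloride. Your deuterated standard cannot recover that signal. DMAP works with the activated aryl fluoride MPDNP-F, but for your reagent I would order quinuclidine, which should equal the buffer.

1. Add dansyl chloride and quinuclidine free base in acetonitrile to the dried eluate, with enough base to neutralize the HCl formed.
2. Heat at 60 °C for 15 minutes, then vary base and time in spiked replicates until the response levels off.
3. Run equal spikes in bicarbonate, desalting both sets alike for this check. It matters because the advice rests on one laboratory's experience.
4. Calculate 100 × (area with quinuclidine)/(area with buffer) from absolute areas, aiming for about 100%.
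5. Check suppression by infusing preformed derivative after the column during a reaction blank injection.
6. Divert early-eluting base to waste and determine your quantification limit in river extract.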